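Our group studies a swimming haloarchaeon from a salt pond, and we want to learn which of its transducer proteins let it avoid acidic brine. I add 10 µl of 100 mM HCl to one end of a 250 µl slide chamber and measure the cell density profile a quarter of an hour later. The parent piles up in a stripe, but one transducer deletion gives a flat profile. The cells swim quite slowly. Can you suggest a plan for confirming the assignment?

Most people would first restore the gene, substitute salt for acid, and buffer the response away. All three can succeed while the assignment is wrong, because none separates the gradient from background pH. Your dose mixes to about 3.8 mM and may acidify all the brine. A mutant unable to form a stripe under those conditions could still retreat from local acid normally.

Titrate fresh and spent brine to find the shift. Then make a steady point source with a microinjection needle, starting near 0.4 picoliters per minute of 25–100 mM HCl in matching salt. Bulk pH should stay unchanged, and a motile nonchemotactic strain should stay evenly distributed.

Record from five seconds before insertion, plotting nearby swimmers as a percentage of their starting mean in at least three movies per strain. Bacteria can clear within about ten seconds, but that timing may not transfer to slow archaea, so set the shortest useful window with your parent strain.

Compare single and combined transducer deletions, since one protein may substitute for another. Base the assignment on which strains lose this early retreat.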